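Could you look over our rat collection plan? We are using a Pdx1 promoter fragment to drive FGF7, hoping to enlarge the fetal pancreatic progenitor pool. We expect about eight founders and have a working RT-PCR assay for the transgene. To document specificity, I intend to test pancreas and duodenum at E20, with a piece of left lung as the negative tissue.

A blank result from that piece could make you declare specificity while another lobe expresses the transgene. A positive could be wrongly dismissed as an integration effect.

In mice, Pdx1-driven FGF10 often malforms the lung, sometimes in just one lobe, apparently by sustaining cells with brief early promoter activity. FGF7 also activates FGFR2b on lung epithelium. Whether your rat construct behaves similarly needs testing.

1. Stain wild-type lung buds and other responsive foregut organs for PDX1, exposing long enough to see weak signal. Late tissue cannot settle this.
2. At E20, keep every founder's whole lung and look for oversized lobes or sparse terminal branching.
3. Above all, give each lobe its own RT-PCR sample and its own block. Run in situ hybridization through several planes to catch small producing clusters.
4. Take your negative tissue from nontransgenic littermates, because even normal-looking transgenic lung may have encountered FGF7.
5. Tally affected founders and co-stain for FGF7 and PDX1. Repeated lung involvement points to the construct, and retained PDX1 suggests that an early population was preserved.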